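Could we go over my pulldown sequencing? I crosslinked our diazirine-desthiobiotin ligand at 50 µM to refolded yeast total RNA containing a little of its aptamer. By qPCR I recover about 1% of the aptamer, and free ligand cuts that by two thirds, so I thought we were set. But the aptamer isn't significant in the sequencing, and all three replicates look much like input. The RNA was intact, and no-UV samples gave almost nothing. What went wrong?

Most likely, the preinstalled desthiobiotin or its linker binds RNA weakly, and UV fixes enough of those contacts to hide your aptamer. Competition shows specific crosslinking, but enrichment requires better recovery than other RNAs.

Run qPCR for rRNA and two mRNAs in your existing samples. Recovery approaching the aptamer's would confirm high background, and similar capture by a ligand-free tagged probe would implicate the tag or linker. Then:

- Crosslink with a compact diazirine-alkyne probe and click desthiobiotin azide on afterwards. You may lose half the material, but selectivity matters more.
- Titrate for the best ratio of aptamer to background. Trying 0.5 to 10 µM may help your current probe, though that's uncertain.
- Fragment to about 100 nucleotides before capture, so each stray crosslink recovers less RNA.
- Sequence a matched ligand-free control and competed samples too, and compare short windows against those.

If background recovery is far below 1%, suspect the library instead. Check aptamer counts in the input, since size selection loses short RNAs. Use a small RNA protocol or spike in more as needed.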